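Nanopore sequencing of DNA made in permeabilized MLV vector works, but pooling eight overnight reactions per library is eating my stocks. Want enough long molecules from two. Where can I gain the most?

Your biggest gain is probably in recovery and library input, since small amounts of DNA disappear at every cleanup. Measure a late product by qPCR in the crude lysate, after extraction and in the final library to see where the fourfold is available.

- Stop with EDTA, digest with proteinase K and SDS, and do one bead cleanup instead of columns or precipitation. Use low-binding tubes, avoid overdrying and elute for 15 minutes at 37°C.
- Make up the kit's input mass with lambda DNA, added before cleanup, or barcode and pool different samples. Carrier costs reads but spares particles.
- If your mix lacks ribonucleotides, adding them could gain more than better recovery, since MLV cores can make little long DNA without them. Try 6.7 mM neutralized ATP with 3.3 mM magnesium and 40 µM IP6 beside your current mix, as the benefit may differ at high dNTP levels.
- Ligation needs double-stranded ends, and many products are partly single-stranded. RNase H followed by primed second-strand synthesis can recover them, provided you aren't studying native plus strands.
- If late DNA is below roughly a tenth of early DNA before cleanup, improve the reaction first. After checking ATP, titrate permeabilizer for each batch, then try 1 mM each dNTP, 4 to 5 mM magnesium and 40 µM IP6. Compare six hours with overnight, since nucleases can erode the yield.

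I'd first try two reactions containing ATP and IP6, with carrier and a single extraction cleanup. If you only need sequence, 12 to 16 cycles of long-range PCR is the easiest fallback, though it biases lengths and loses native structure.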